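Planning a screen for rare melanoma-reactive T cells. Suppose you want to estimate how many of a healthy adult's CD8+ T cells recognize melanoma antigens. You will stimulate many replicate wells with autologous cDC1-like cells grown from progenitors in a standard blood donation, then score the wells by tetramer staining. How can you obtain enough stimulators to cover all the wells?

Too few stimulators can leave rare clones undetected. Omit feeder-free pre-expansion, where non-mobilized progenitors fail to multiply. Culture them immediately on irradiated human bone marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1, mixed 3:1, with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF for 14 to 21 days. Compared with parental OP9, MSCs give around ten times as many live cells, and a greater proportion are cDC1-like.

Success is uneven across laboratories, so compare XCR1+CLEC9A+ yields with OP9-based cultures from the same two or three donors. Build the screen on MSCs if they clearly outperform.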